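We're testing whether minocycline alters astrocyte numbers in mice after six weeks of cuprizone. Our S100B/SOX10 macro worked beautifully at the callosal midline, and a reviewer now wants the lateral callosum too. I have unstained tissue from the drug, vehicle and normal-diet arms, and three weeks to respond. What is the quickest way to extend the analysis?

Your midline success will not necessarily travel sideways. Lateral astrocytes often lack S100B, sometimes one in three or more, so the macro could run flawlessly while a shift between subpopulations masquerades as a drug effect.

Spend week one on a GFAP/S100B/SOX10/DAPI stain of all three arms. At one fixed lateral position, tally SOX10-negative cells showing GFAP alone (G), S100B alone (S) or both (B). Compare (G+B)/(G+S+B) with (S+B)/(G+S+B), and keep whichever marker gives consistently high coverage across arms. Expect that to be GFAP, and rework the macro afterward.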